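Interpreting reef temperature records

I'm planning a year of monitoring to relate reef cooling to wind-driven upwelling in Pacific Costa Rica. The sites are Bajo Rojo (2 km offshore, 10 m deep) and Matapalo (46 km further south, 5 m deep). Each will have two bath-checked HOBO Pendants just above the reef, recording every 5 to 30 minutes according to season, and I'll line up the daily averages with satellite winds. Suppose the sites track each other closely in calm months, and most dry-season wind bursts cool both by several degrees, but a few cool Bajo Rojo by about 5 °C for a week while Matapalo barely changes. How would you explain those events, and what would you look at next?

Dry-season Papagayo winds push surface water offshore and mix cold water upward. The jet is narrow and varies in position and direction, so reefs 46 km apart need not feel every burst equally.

Could Bajo Rojo's extra 5 m of depth explain the difference? A step of about 5 °C would have to stay between 5 and 10 m for a week, during winds that readily mix such shallow water. The sites also agree in calm months, and most bursts deliver cold water to the shallower logger. Depth may add a little, but it is a poor explanation for events this large and long.

The likeliest explanation is therefore localized upwelling that reached Bajo Rojo and largely missed Matapalo. Next, compare wind maps for those weeks with the bursts that cooled both sites, looking for a more northerly jet or a direction that leaves Matapalo sheltered. Then examine satellite sea surface temperatures, where you should see a cold plume covering the northern reef and stopping short of the southern one.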